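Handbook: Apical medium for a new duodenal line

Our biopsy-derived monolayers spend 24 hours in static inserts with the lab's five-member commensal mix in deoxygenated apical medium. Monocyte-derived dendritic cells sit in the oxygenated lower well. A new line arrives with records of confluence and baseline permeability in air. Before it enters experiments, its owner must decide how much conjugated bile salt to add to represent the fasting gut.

1. Build the pilot with dendritic cells, the working inoculum and apical hypoxia. This matters most. Bile that is harmless in air can kill hypoxic epithelium, and commensals without bile can overgrow it, while both together can leave it healthy. Separate tolerance tests would miss that.

2. Prepare replicate sterile and inoculated inserts at 0, 2, 4 and 8 mM bile salts, with 0, 0.5, 1 and 2 mM phosphatidylcholine respectively. Also hold sterile 0 and 4 mM inserts in air, to show what oxygen changes.

3. At 24 hours, stain for live and dead cells and assay Lucifer Yellow passage. Calculate permeability as basal volume × basal concentration / (area × time × apical concentration). Brightfield and actin images are insufficient because a dead sheet can look whole.

4. Assay basal TNF-α and IL-10, and count each strain by viability qPCR, to detect immune activation and overgrowth. Confirm that damaged wells were inoculated as intended, because a missed inoculum leaves bile unopposed.

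5. Score inserts containing bile plus bacteria against sterile, bile-free hypoxic inserts, with margins drawn from replicate scatter. Never fail a dose because the bile-only or bacteria-only inserts died. They serve to explain the result.

6. Record the passing dose closest to 4 mM, the approximate fasting level. Do not halve it as a precaution without testing, because the bacteria may then overgrow. Accept the decline of bile-sensitive strains unless your project needs them.

7. If you need more bile, try thickening the mucus by air–liquid interface culture with vasoactive intestinal peptide, since bacteria are unlikely to protect at around 12 mM. Then titrate again, because mucus alters bacterial growth.

8. Repeat for each donor and mix, and for flow, longer exposures or strongly deconjugating strains. The supporting evidence is slim and the mechanism is unknown.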